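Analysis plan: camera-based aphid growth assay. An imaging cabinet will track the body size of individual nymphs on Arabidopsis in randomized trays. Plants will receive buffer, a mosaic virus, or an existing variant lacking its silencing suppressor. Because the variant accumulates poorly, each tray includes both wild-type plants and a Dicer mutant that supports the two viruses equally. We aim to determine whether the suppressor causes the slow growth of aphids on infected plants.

The natural first analysis compares the viruses within the Dicer mutant. However, that mutation could change why aphids stay small, so matching curves would neither validate the background nor clear the suppressor. We will therefore add electrical feeding recordings and transfers to healthy wild-type plants, judging both against genotype-matched buffer controls. Less phloem ingestion with subsequent recovery indicates deterrence. Undiminished ingestion without recovery suggests toxicity. Other patterns remain unresolved. We will call the suppressor dispensable as a trigger only if the variant reproduces the mechanism of intact virus in wild-type plants.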